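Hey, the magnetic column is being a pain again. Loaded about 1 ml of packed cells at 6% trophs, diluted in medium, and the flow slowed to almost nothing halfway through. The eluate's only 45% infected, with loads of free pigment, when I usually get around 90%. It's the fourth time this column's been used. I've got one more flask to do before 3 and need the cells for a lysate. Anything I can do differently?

It sounds like the column is clogged with pigment and debris, so use a new one for the next flask. Haemozoin is magnetic and builds up with reuse, and once the flow stalls, uninfected cells don't wash out. Burst schizonts would add to it, and about 600 million infected cells may also be too many for a small column.

- Smear the flask first. If it's full of rupturing schizonts and free pigment, process it straight away and expect a lower yield.
- Spin at about 500 g for 5 minutes and wash once, discarding the supernatant and any dark layer of loose debris. Resuspend to about 10% haematocrit in warm medium or PBS with 0.5% BSA and 2 mM EDTA, and pass through a 40 µm strainer.
- Wet the column thoroughly, keep bubbles out and load a few ml at a time. A CS column should cope with that load, but with LS or LD columns I'd split it over two or three, or load and elute in batches.
- Wash on the magnet until the flow-through has no red tinge, then elute off the magnet. If BSA will bother your lysate, wash the cells twice in plain PBS afterwards.

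If you have no spare, take the column off the magnet, flush it hard with buffer, backwards too if the design allows, and check that it drips freely. If it's still slow with buffer alone, give up on it. Gelatin flotation takes under an hour if your line is knobby, or you can use a 40/70% Percoll gradient.

The 45% eluate is worth keeping, as a second pass over a clean column should bring it up, though the pigment will come along too. And if you only need parasite proteins, you can skip the column and lyse with 0.1% saponin on ice, then wash in cold PBS. You'll lose soluble proteins from the red cell and vacuole, but you'll comfortably finish by 3.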